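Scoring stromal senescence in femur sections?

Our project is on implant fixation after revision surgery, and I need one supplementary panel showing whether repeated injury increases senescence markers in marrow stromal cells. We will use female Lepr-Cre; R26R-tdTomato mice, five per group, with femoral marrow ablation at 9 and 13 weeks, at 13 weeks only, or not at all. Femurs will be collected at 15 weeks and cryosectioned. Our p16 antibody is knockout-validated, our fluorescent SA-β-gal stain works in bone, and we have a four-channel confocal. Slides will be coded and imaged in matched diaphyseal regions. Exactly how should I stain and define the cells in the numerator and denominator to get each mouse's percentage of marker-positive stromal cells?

Lepr-Cre with tdTomato works as a stromal label in young, uninjured marrow because most labelled cells there are still reticular stroma. The label is permanent and inherited, however, and ablation recruits these cells to make osteoblasts, osteocytes and adipocytes. Two weeks after injury, tdTomato therefore marks a mixture whose composition may differ between one ablation and two. Counting every red cell risks reporting altered differentiation as altered senescence.

Position can remove most osteocytes and bone-lining cells, while perilipin identifies adipocytes. Requiring current LepR staining would be less dependable, since injury may change its expression. Macrophages and osteoclasts also matter, because they have abundant lysosomal β-galactosidase, can express p16 and lie among red stromal processes. An exclusion channel and optical sectioning are needed to avoid assigning their signal to stroma.

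DAPI, tdTomato and that exclusion channel leave room for one senescence marker. Adjacent sections solve this, since the panel needs marker frequencies and does not require double positivity. Reagent validity, observer bias and regional sampling are already addressed, and both injured groups share the same two-week recovery, making theirs the informative comparison.

Stain adjacent sections for p16 or SA-β-gal, each with DAPI, native tdTomato and pooled far-red CD45/CD68/endomucin/perilipin. In z-stacks, the denominator is nucleated, tdTomato-positive, far-red-negative marrow cells over 10 µm from any bone, including woven bone. The numerator is those with nuclear p16 or, separately, cytoplasmic SA-β-gal above fixed thresholds. Score about 300 cells per marker, giving two percentages per mouse. This should measure stroma reasonably reliably, though some early osteoprogenitors may remain.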